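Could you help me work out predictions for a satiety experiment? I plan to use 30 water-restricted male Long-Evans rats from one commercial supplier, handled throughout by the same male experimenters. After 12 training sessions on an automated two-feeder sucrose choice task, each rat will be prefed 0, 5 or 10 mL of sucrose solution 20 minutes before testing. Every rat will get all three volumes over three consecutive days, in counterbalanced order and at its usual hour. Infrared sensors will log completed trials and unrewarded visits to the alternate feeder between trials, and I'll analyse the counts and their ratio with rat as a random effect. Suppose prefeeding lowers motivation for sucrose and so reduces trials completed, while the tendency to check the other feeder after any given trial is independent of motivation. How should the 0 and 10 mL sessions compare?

The number of alternate-feeder visits depends on how many opportunities a rat has, and each completed trial supplies one. A sated rat can therefore make fewer visits without being any less inclined to check, which is why your ratio is the informative measure.

Under your assumptions, the 10 mL sessions should have fewer completed trials and proportionally fewer visits than the 0 mL sessions, with visits per trial unchanged. As an illustration, a rat that checks after 20% of trials would make about 40 visits in 200 trials without prefeeding, and about 30 in 150 trials after 10 mL. The 5 mL sessions should fall in between for both counts. Each rat serves as its own control at the same hour, and counterbalancing spreads any day-to-day drift across volumes, so the comparison is fair.

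Your mixed models should show a negative effect of volume on both counts and approximately none on the ratio. Report the ratio's confidence interval to show how large a change in checking you can exclude.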